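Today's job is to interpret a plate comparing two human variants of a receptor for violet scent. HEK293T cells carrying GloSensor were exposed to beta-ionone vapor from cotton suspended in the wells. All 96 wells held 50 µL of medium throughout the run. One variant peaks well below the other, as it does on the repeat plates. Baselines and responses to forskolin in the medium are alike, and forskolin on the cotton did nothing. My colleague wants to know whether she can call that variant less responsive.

Vapor responses depend on how much medium covers the cells, and a shallow layer weakens them even though odorant has less distance to travel. That would worry me if the wells had been drained to speed delivery, or if one variant had sat in less liquid. Here both had 50 µL throughout, so volume does not explain the gap. I will subtract each variant's unstimulated trace and compare peaks across the repeats as usual. She can report the weaker variant as less responsive under these assay conditions.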